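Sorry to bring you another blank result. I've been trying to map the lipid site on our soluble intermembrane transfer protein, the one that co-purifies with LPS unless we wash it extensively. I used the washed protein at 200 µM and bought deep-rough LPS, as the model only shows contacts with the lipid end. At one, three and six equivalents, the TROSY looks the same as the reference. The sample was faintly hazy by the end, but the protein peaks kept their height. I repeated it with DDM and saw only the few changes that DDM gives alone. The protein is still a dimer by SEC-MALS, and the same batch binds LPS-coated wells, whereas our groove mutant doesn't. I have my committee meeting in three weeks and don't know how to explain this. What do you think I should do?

I'd repeat the titration with smooth LPS. Most likely the deep-rough material disperses too poorly to reach your protein, which can happen even in detergent. The O-antigen helps dispersal without needing to contact the protein. DDM may also keep the lipid in micelles or compete for the groove. Unchanged heights mean little bound, and the haze is probably LPS. Plates can detect tiny bound fractions, so the results are compatible.

1. This week, titrate purified smooth LPS in matched, detergent-free buffer from 0.1 to 0.8 mg/mL, or 2 if needed. Look for small, clustered shifts without saturation. Check heights before each addition, since smooth LPS still aggregates and can erase a whole domain's signals.
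2. If that is blank, your protein may need upstream partners to load it. Make one labelled prep, wash half extensively, and purify the rest gently without detergent. Compare TROSYs in identical buffer, looking for second peaks and missing ones, since exchange may be slow.
3. Before acquiring those, estimate LPS per protein in both halves by Kdo assay or a stained gel with standards. This shows whether occupancy is useful, ideally above a third, and whether your washed protein is still occupied.
4. In week two, treat the groove mutant identically. It should carry less LPS and show little spectral difference.
5. If occupancy is low, try overnight incubation with sonicated smooth LPS and a little EDTA, then SEC. Failing that, map the site with a few more mutants in your plate assay.

Tell the committee that co-purification and the mutant support groove-dependent binding, that deep-rough LPS doesn't load detectably in solution, and that you're testing whether it needs better dispersal or delivering.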